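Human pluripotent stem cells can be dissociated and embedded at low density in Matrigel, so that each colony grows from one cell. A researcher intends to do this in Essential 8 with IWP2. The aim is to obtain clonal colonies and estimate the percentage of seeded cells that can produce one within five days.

**1. What would most people try first, and why does it disappoint?**

They would add only the ROCK inhibitor Y-27632, as they do on plates. Under sparse 3D conditions in this albumin-free medium, substantial death continues, and the count underestimates the cells' ability to form colonies.

**2. How should the cells be seeded?**

The key is to supply 1% human or bovine serum albumin (10 mg/mL) and 10 µM Y-27632 at the same time. This supports survival comparable to 10% CloneR, which can replace both. Retain IWP2 at 2 µM to suppress mesodermal differentiation. Combine equal volumes of cell suspension and Matrigel, allow gelling at 37°C, and overlay with the supplemented medium. Albumin is normally withdrawn after 24 hours.

**3. How can the researcher tell whether it helped?**

Support for the recipe is limited, and not every lab sees the benefit. The researcher should test each additive separately, the combination and CloneR, using three dishes apiece, then calculate 100 × day 5 colonies / cells seeded. If efficiency stays low, the supplements can be tried for all five days.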